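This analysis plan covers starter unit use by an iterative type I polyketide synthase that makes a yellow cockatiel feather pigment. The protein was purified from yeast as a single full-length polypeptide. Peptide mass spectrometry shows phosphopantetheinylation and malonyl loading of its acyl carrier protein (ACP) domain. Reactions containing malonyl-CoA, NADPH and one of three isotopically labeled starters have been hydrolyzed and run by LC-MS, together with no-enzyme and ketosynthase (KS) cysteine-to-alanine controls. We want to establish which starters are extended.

We will read product formation directly as evidence of extension, using the enzyme's own carrier. A parallel assay with *E. coli* holo-ACP is warranted when an ACP has been excised, because a detached carrier can be loaded yet fail to work with an active KS. Here the ACP remains tethered within the complete synthase, so that comparison is unnecessary.

1. We will extract ion chromatograms for the expected labeled products at each plausible chain length.
2. We will assign peaks by accurate mass and label incorporation, confirming them with standards where available.
3. We will count a starter as extended when its labeled products reproducibly exceed both controls. The cysteine mutant accounts for contaminating host synthases. ACP loading alone will not count as condensation.
4. We will report peak areas for each replicate, comparing amounts of different products only where their responses have been calibrated.

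A starter that gives no signal will be reported as not detectably extended under these conditions. We will not derive rates from these endpoint samples.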